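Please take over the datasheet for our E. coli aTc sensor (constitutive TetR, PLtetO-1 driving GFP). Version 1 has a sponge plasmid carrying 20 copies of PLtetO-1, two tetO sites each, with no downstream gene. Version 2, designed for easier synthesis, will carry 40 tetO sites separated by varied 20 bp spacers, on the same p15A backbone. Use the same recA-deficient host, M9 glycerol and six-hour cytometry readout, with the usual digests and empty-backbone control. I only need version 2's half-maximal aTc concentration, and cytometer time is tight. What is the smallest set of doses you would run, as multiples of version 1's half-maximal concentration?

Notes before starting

Both sponges carry forty operators on p15A, so my temptation is to run half, one and two times the old midpoint. That assumes equal operator counts hold equal amounts of TetR. What sets the midpoint, though, is how many sites are actually occupied in each cell partway through induction.

Could the spacers spoil binding? Twenty base pairs leaves room for neighbouring dimers, and TetR does not need cooperative contacts between them, so I expect little effect. Could version 1 have lost repeats, making its true count lower? The recA-deficient host and the digests make that unlikely.

The harder difference is that version 1 contains twenty working promoters. Having no downstream gene does not stop RNA polymerase binding and firing. As aTc loosens repression, polymerase competes with TetR for those overlapping sequences, just where I am measuring. Version 2's bare operators face no such competition, so they could hold more TetR and release the reporter at a lower dose. If the sponge already absorbs much of the repressor, a modest occupancy change could move the midpoint severalfold.

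Removing those promoters could also change copy number. The p15A origin is controlled by RNA, so transcription running out of the old array may have helped or hindered replication, depending on orientation and termination. Neither a diagnostic digest nor the empty backbone would establish that the two sponges are equally abundant. I therefore lean towards a lower midpoint but cannot exclude a higher one, and a narrow bracket risks putting every point on one shoulder.

I'll run six doses: zero, 0.1, 0.3, 1, 3 and 30 times version 1's half-maximal concentration. Zero and the top dose give version 2 its own floor and ceiling, since a stronger sponge may raise the leak. The four between allow interpolation on a log scale, with extra room below. I'm unsure the midpoint will move much, but fairly confident this spread will catch it in one session.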